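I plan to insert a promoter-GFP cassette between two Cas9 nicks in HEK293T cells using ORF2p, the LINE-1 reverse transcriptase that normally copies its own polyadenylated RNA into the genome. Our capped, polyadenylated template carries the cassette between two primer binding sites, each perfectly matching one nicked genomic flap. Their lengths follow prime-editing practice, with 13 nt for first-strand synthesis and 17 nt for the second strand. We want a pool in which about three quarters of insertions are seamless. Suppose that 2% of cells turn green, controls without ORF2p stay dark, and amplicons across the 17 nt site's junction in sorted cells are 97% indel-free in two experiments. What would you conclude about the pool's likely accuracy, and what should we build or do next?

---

A seamless insertion needs two correct junctions and an intact interior, and the 97% figure describes only one junction. Dark controls support dependence on ORF2p, but say nothing about accuracy. Sorting favors a functional cassette, yet a cassette with its own promoter will glow despite extra bases at either end. Sampling noise is an unlikely concern given two agreeing experiments.

The issue is whether the measured junction can stand in for the other. Both sites match their flaps perfectly, and 13 nt works in prime editing. There, however, the primer binding site is held beside the nick as part of the guide RNA, and a different polymerase extends it. Here the flap must find a short site on a separate RNA, upstream of a poly(A) tail.

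From known LINE-1 biology, ORF2p binds poly(A), normally starts copying within that tail, and tolerates limited primer pairing. The first flap could therefore prime in the tail instead of at the intended site. That would leave an A/T tract and an extra copy of the site at the junction, with GFP unharmed. Second-strand priming uses a longer match on newly made DNA and faces no equivalent competition from the tail. Its junction could thus be clean in the very molecules whose first junction is wrong. This is a mechanistic risk, not an observed defect, but it removes the grounds for assuming symmetry.

The target requires roughly 77% of insertions with a clean second junction to be correct everywhere else. The present data give only a ceiling near 97% among amplified insertions, and falling short of three quarters seems somewhat more likely than reaching it.

The pool should not yet be called seamless. The next step is to sequence complete insertions from the existing sorted cells with accurate long reads, using genomic primers well outside both nicks and scoring both junctions on each molecule, especially for poly(A)-derived additions at the 13 nt end. If that end pulls the pool below target, the next build should lengthen the first-strand site so that it competes better with the tail.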